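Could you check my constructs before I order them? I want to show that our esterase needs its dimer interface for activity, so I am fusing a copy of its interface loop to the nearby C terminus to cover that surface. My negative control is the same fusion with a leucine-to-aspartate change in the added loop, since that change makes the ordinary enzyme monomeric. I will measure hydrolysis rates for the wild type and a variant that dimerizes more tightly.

Order a scrambled tail as your control, keeping the composition and linker but moving the contact residues out of register. In the dimer, your substitution damages both partners. Your mutant tail faces an intact site at high local concentration, so it may still inhibit completely. The tighter variant may grip that tail harder too, so don't count on displacement. Evidence for this comes from one protein, so compare unfused, native-tail and scrambled versions of each form at equal concentrations. Call the block specific if the native tail inhibits and the scramble matches unfused enzyme.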